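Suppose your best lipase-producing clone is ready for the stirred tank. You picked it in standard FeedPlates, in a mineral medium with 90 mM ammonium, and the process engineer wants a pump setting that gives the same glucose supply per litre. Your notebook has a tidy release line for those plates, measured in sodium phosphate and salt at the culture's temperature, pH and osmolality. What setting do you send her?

An experienced eye goes straight to the ammonium, which the culture had and the buffer lacked. Beyond roughly 20 mM, it about halves the glucose you can measure from these plates, perhaps through a reaction inside the silicone. Scale up that buffer line and you will pump about twice the intended glucose.

So repeat the measurement in uninoculated culture medium, with triplicate wells for each time and evaporation corrected by weighing. Fit mass against time with a free intercept. Divide the slope by the well's liquid volume, multiply by the tank's, and send her that rate.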